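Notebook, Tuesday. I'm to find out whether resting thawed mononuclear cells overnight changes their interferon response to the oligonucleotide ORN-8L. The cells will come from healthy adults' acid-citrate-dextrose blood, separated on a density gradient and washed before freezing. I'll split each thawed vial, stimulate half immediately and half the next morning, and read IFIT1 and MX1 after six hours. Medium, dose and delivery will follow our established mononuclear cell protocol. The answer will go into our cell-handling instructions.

ORN-8L and citrate together give me pause. In healthy citrate-dextrose whole blood stimulated for six hours, this oligonucleotide induces mainly inflammatory genes and lacks an interferon signature. That finding isn't uniform between labs, so for whole blood I'd pilot it beside matched mononuclear cells and an R848 control.

But I'm stimulating washed, isolated cells, in which ORN-8L does induce interferon genes, and my conclusion concerns only those cells. Our established protocol fits. I'll run it as written, normalize each half to its own medium well, and compare rested with unrested cells within each donor.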